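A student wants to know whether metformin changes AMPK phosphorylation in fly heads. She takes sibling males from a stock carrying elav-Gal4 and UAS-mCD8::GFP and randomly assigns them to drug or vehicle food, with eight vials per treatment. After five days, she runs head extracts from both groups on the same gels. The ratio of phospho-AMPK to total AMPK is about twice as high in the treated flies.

**When would such a doubling require a non-targeting hairpin control?**

It would when neurons express an RNAi hairpin, since limited evidence suggests that this alone can double or triple head phospho-AMPK.

**Does that apply to these flies?**

It does not. Their driver expresses a fluorescent protein, with no hairpin present, and the groups differ only in their food.

**How should she analyze the result?**

She should divide the treated ratio by the vehicle ratio, using vials as replicates. A confidence interval wholly above one supports an effect of the drug.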